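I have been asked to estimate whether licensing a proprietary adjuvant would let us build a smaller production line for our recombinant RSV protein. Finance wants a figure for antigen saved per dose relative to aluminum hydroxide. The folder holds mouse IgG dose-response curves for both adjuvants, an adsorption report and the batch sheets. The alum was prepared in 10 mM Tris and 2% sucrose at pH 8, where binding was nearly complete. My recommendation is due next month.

The saving is the antigen dose needed with alum divided by the dose needed with the new adjuvant for the same response. Anything that weakens the alum therefore inflates the value of the license.

That makes the buffer my first concern. Ionic strength is I = ½Σcz², summed over each ion's concentration c and charge z. This Tris gives about 5 mM, less if the alum stock diluted it, and sucrose gives nothing. Alum with so little salt can bind well and still immunize badly. The penalty might be around tenfold in required antigen, which could be our entire apparent saving. That estimate is rough and rests on one antigen in one mouse strain, so I cannot apply it as a correction. I need a new alum curve.

I will request alum in 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, all as final concentrations. PBS is my fallback, bearing in mind that phosphate competes for binding sites. We will remeasure adsorption, check conformational epitopes and look for precipitation. Around three quarters bound is acceptable, whereas mostly free protein would worry me. Mixing and holding times must match between preparations, with settling checked for consistency.

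The mice should receive three antigen doses covering a hundredfold range, with aluminum constant across the alum groups. I want the proprietary adjuvant and unadjuvanted protein run alongside. The old alum recipe should go in too, to show whether it shortchanged our protein, but if money allows only one alum recipe, the salted one stays. We will measure IgG after each immunization, since the gap can change with boosting, and add neutralization if possible.

I will calculate the saving against whichever alum performs best across doses, noting that mouse ratios do not establish human doses. Until then, I will advise finance against sizing the line from these curves.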